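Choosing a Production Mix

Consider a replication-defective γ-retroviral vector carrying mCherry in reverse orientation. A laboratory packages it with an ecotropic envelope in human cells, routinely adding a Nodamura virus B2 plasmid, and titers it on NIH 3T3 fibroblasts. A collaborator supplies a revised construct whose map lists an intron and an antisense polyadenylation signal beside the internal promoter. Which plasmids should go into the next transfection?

Use the transfer, packaging and envelope plasmids alone. Two remedies for one defect need not add together. B2 dampens the response to double-stranded RNA formed by opposing transcripts, whereas the revised construct prevents that RNA by terminating the antisense transcript early. With its benefit gone, B2 can reduce yield, perhaps by interfering with genome packaging. It should be reserved for inverted cassettes that lack the insert.

Producers will show little mCherry. Expression returns in the fibroblasts because the intron is spliced out before packaging. Choose a dilution giving fewer than 20% positive cells, multiply the positive fraction by the number seeded, and divide by the supernatant volume in mL. Yields on the order of a million transducing units per mL are a reasonable expectation.

Persistently poor yields call for inspection of splice sites around the packaging signal or, with VSV-G, consideration of vector re-entry into producers. The B2 penalty rests on narrow evidence, and its local size is best measured in three or more paired preparations, with empty plasmid equalizing the DNA.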